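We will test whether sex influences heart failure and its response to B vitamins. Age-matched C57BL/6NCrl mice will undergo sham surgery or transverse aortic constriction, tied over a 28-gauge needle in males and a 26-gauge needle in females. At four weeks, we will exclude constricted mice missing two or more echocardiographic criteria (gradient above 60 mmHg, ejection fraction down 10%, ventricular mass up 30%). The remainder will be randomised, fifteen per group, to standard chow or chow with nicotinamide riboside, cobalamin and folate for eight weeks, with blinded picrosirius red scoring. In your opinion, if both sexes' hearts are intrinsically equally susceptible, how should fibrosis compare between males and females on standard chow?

Your comparison depends on whether the two needles impose the same load. A 28-gauge needle is roughly 0.36 mm across and a 26-gauge roughly 0.46 mm, leaving openings of about 0.10 and 0.17 mm². Males therefore get about 40% less area. Body size makes this worse, because age-matched males are roughly a quarter heavier and need more flow. They would initially push about twice the flow per unit area through the band. Since the pressure drop scales roughly with velocity squared, that implies up to a fourfold gradient at preserved output. Falling output and diversion into the innominate artery will shrink the actual difference, but it should remain substantial.

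Could the four-week exclusions even things out? They will remove mildly affected animals, probably more females, and early deaths may remove the worst males. Both narrow the gap, but your criteria set only a minimum severity, and a mouse can qualify without reaching 60 mmHg. The tighter band also keeps acting for another eight weeks. Selection could enrich for unusually susceptible females, but is unlikely to offset so large a mismatch.

I would expect clearly more fibrosis in constricted males on standard chow, even with equal intrinsic susceptibility, while shams should be similarly low. Sex is confounded with constriction severity, which could also distort the apparent vitamin response. Size the bands to body weight or aortic diameter, which usually means the same or a slightly finer needle for females, and confirm comparable gradients in the first week, before failing output lowers them.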